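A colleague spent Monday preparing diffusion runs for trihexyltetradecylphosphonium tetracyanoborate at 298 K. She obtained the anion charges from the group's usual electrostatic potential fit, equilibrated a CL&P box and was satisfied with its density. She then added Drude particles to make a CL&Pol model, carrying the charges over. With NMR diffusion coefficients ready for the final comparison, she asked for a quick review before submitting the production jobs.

Production should wait until the anion charges are replaced. Her density check validates only the nonpolarizable model. With induced dipoles present, CHELPG potential-fit charges can cluster tetracyanoborate and leave both ions diffusing around four to seven times too slowly.

She should run an atomic dipole moment corrected Hirshfeld (ADCH) analysis on the optimized anion's wavefunction in Multiwfn, average equivalent atoms and require q_B + 4q_C + 4q_N = −1. These unscaled charges belong in the original topology, from which she should regenerate the Drudes.

She also needs to read the pair coefficients. Only cation–anion Lennard-Jones well depths should be scaled, or she risks an underdense liquid moving ten to twenty times too fast.

A pilot run should then reproduce her density and NMR data without gaining close contacts in the anion–anion radial distribution function relative to CL&P. That check matters because the advice rests on just two phosphonium salts at room temperature. Poorly fitted charges on buried atoms are a plausible cause, but this is not established.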